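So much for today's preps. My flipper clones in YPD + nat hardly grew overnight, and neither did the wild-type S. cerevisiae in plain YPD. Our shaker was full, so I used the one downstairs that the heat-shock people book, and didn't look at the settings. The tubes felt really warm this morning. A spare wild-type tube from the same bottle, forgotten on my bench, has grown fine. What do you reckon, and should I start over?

That shaker was almost certainly too hot, perhaps left at 42 °C. The wild type failed without any drug, which neither the nat nor the cassette can explain, and the bench tube shows that the medium and cells were fine. Check the set point and put a thermometer in a flask of water inside, or ask whoever booked it last.

Yes, start fresh cultures from your plates or frozen stocks, but there's no need to retransform. The warm cultures may recover, but they'd give poor preps today, and prolonged heat stress can leave you with petites or other variants. If a tube is your only copy of a clone, spin it down, streak the pellet on YPD at 30 °C and recheck the survivors on nat plates.

Put a generous dab of cells into 3 to 5 mL and shake at about 200 rpm and a verified 30 °C, with a wild-type tube alongside. A heavy inoculum from a fresh plate now could give you enough for a small PCR prep in six to eight hours. Otherwise, harvest tomorrow. If your shaker is still full, a room-temperature platform will do, allowing up to an extra day.

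If yours is the SAT1 flipper with the Candida MAL2 promoter, the clones can grow poorly in nat broth even at 30 °C. Grow them briefly without nat and confirm the cassette by PCR, or scrape cells from nat plates if you need most to retain it.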